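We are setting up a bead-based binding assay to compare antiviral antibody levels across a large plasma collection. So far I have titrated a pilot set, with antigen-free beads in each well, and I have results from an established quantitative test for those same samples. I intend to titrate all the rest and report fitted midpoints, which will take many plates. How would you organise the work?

Let the pilot choose your readout. View its curves together without rescaling, because individual plateaus can differ a hundredfold or more. Midpoints throw that difference away, whereas one reading near the top preserves it and may track antibody much better. Calculate log(antigen beads / antigen-free beads) at 1/100, plus background-subtracted area over a fixed log-dilution range. Since evidence across platforms is sparse, compare these and the midpoints with your established test by Spearman correlation. If 1/100 agrees well and matches the area's performance, run the collection at that dilution alone.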